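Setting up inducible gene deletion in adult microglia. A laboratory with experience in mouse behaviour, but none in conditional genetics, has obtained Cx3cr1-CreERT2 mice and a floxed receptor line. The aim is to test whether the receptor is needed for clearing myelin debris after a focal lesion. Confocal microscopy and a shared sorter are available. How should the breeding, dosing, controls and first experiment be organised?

Give tamoxifen to young adults and wait four to six weeks before lesioning. Long-lived microglia retain the deletion, while circulating monocytes are replaced by undeleted cells.

- Breed over two generations to obtain CreERT2/+ flox/flox mice, then cross these with flox/flox mice for experimental and control littermates. Keep Cre heterozygous because the knock-in disrupts Cx3cr1, and genotype for germline deletion.
- At six to eight weeks, give 75 mg/kg tamoxifen in corn oil intraperitoneally daily for five days.
- Treat Cre-negative littermates identically, and include treated Cre-positive mice without floxed alleles to control for Cre and reduced Cx3cr1. Check leakiness in a few separately housed, oil-treated Cre-positive floxed mice.
- Before any surgery, sort microglia (CD11b-positive, CD45-intermediate) and blood monocytes from three mice per group. Measure exon loss by genomic qPCR, aiming for over 80% in microglia, since reporters can overestimate deletion.

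Pilot the lesion with 1 µL of 1% lysolecithin in the corpus callosum. Then compare genotypes at about 4, 7 and 14 days, budgeting six to eight mice per group and time. Stain for degraded MBP, IBA1 and CD68, and measure remaining and engulfed debris blind, treating each mouse as one replicate. Check whether your line also expresses YFP before choosing fluorophores.

Border macrophages will also be deleted, so confirm with Tmem119-CreERT2 if strict microglial attribution matters.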